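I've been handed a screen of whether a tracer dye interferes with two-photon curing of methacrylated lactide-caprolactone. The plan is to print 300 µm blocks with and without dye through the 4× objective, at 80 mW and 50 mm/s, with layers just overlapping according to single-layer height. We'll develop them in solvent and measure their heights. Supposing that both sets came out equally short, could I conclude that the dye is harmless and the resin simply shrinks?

Both groups would depend on the same assumption, that slices which reach each other become one solid. If they actually connect through fragile borders, processing can spoil control and treatment alike. The measurement then reflects the construction, and can hide a difference in the material.

Here the borders are the voxel margins, which probably crosslink much less than the cores. At this spacing I should expect even dye-free blocks to develop short or misshapen, if they survive. I might clear a dye that does impair curing, and also blame the resin for height lost through my slicing. Neither conclusion would be safe.

I need a sound control first. With this resin at 4×, a single layer suggests roughly five times the spacing that a developed stack tolerates. More power could mislead me further, since it adds height without restoring integrity, and the spacing limit is the same from 50 to 200 mm/s.

I'll sweep 10–100 µm spacing in 10 µm increments on full-height blocks of both mixtures, then develop them and record side-view shape as well as height. I'll compare the mixtures at the widest spacing that reliably gives intact controls near 300 µm, probably about 30 µm. If that takes too long, I'll increase scan speed equally for both.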